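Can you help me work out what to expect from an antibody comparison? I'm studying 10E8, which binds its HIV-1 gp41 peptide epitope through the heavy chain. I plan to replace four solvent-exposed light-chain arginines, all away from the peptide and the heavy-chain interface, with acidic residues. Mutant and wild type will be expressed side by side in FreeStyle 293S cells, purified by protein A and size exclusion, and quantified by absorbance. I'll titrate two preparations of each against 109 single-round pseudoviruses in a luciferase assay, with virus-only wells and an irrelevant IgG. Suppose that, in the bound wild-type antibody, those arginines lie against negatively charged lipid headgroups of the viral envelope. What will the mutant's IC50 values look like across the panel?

The telling detail is that you are reversing the charges, a net change of about eight units per Fab, on a surface that faces anionic lipid. That replaces attraction with repulsion just where 10E8 must approach the membrane to reach its epitope.

Could four substitutions instead damage the fold or the peptide-binding loop? They would have to disturb packing or transmit a change to the heavy chain, which is unlikely for exposed residues away from both the peptide and the chain interface. Size exclusion also removes aggregates, so peptide recognition should be largely preserved.

Expect the mutant's IC50 values to be higher across most or all of the panel, because every pseudovirus carries a similar host-derived envelope. A rise of roughly tenfold or more is plausible, although its size cannot be calculated from charge alone. The most sensitive viruses should remain measurable, while less sensitive ones may exceed your top concentration, reducing apparent breadth. Report paired fold changes for each virus, treating off-scale mutant values as lower bounds.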